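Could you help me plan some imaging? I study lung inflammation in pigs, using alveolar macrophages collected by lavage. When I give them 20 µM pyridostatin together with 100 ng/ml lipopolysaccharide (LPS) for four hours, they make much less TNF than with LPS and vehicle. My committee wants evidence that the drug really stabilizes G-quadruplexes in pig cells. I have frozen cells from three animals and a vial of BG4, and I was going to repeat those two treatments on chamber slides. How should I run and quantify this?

Make one change before you thaw anything: build the main comparison from wells without LPS. In macrophages, LPS arriving with or ahead of pyridostatin can wipe out the gain in BG4 staining. Your two treatments could look identical even while the drug suppresses TNF.

1. Check viability at 20 µM with LPS included. A dose that is harmless alone can become toxic during activation. If you have to lower it, repeat the TNF measurement too.
2. Split each animal's cells between vehicle alone and pyridostatin alone, using that dose for four hours. These are the wells your committee needs.
3. Include LPS plus vehicle and LPS plus drug as a second pair. The interference rests on one mouse line and its cause is unsettled, so you need all four conditions to learn how pig cells behave.
4. Fix, permeabilize and stain each animal's wells together. Use a DNA counterstain to outline nuclei, keep the imaging settings constant, and record BG4 intensity per nucleus.
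5. For each pig, divide the drug-only mean by the vehicle-only mean. Three ratios consistently above one support stabilization. Calculate the LPS pair's ratio separately. If only that ratio sits near one, LPS has removed the increase, and you should not call the drug inactive.
6. If you need raised signal in stimulated cells, try four hours of pyridostatin before adding LPS, with a matching vehicle pretreatment. An increase established first can survive stimulation. Measure TNF on this schedule as well, and stain for γH2A.X, because the longer exposure needs its own DNA damage check.

If the drug-only wells are brighter, tell your committee that pyridostatin stabilizes G-quadruplexes in resting pig macrophages at the dose that lowers TNF. Whether the structures stay elevated during co-treatment, and whether they are responsible for the TNF effect, remain separate questions.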